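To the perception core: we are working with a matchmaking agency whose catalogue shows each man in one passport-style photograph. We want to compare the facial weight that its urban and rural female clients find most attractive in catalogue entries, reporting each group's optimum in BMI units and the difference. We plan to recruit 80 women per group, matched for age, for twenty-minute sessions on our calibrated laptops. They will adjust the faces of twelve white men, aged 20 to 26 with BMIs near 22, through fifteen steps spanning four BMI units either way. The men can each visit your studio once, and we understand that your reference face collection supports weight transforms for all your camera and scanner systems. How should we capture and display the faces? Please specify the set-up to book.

The choice is between ordinary photographs and a richer capture, such as a rotating 3D scan. At capture, a frontal photograph loses depth information about the cheeks and the area under the chin, so the preferred weight in a photograph could differ from that for a head seen in the round. That would favor scanning if the question concerned meetings in person. It concerns catalogue entries, however, where clients see one passport-style image, and a scan would add cues they never receive.

The camera can also turn distance into apparent weight, because a close viewpoint changes facial proportions, while head tilt and shadows alter the jawline. A fixed portrait arrangement resembling the catalogue's deals with this.

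The image then passes through the weight transform. Reference faces captured in another format could distort the BMI scale, but the collection supports every system, so calibration favors none of them. Fifteen steps across eight units gives about 0.57 units per step, fine enough when averaged over twelve faces. The range of roughly 18 to 26 could truncate the choices of women who prefer heavier men and so shrink the group difference. Nothing stated shows that it will, but it is cheap to check.

At display, calibrated laptops keep the images comparable between urban and rural sessions, and twelve adjustments fit easily into twenty minutes. Each setting then converts to the man's measured BMI plus the chosen change, yielding a mean per woman, an optimum per group and their difference.

The set-up to book, with high confidence, is the standard 2D studio camera, taking one frontal color photograph per man with even lighting, a plain background and a fixed distance, posed and framed as in the catalogue. The faces should be transformed with the matching 2D references and shown singly as still images at catalogue size. A brief pilot with a few women from each group should confirm that choices do not pile up at either end of the range.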